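A few hundred biotin molecules satisfy an E. coli cell. A badly crippled biotin-synthesis enzyme, if overproduced, can therefore still support growth, making the catalytic residue that it lacks appear unnecessary.

Similarly, engineered T7 promoters keep working under saturating repressor, possibly because polymerase slips in after DNA replication. Models that ignore this exaggerate repression. In each case, something turned down is mistaken for something turned off.

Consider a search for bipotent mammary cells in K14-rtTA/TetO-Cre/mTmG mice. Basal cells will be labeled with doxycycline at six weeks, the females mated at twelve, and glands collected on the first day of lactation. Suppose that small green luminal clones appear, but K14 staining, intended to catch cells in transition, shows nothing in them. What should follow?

Here too, a control element is presumed inactive while a sensitive readout stands ready to magnify any remainder. Uninduced Cre corresponds to the repressed promoter, and irreversible recombination to the tiny biotin requirement: very little is enough. Bipotency would be overestimated.

The analogies cannot say when or where this happens. It is a particular property of this driver that luminal cells can become labeled during pregnancy without doxycycline, however clean the virgin glands. Brief expression suffices, so negative staining excludes nothing.

Treat the clones as probable leak, and examine never-induced females with every transgene, matched for parity and lactation day. Compare luminal clones per epithelial area, mouse by mouse. Unless induced animals exceed that background, the clones do not suggest basal origin.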